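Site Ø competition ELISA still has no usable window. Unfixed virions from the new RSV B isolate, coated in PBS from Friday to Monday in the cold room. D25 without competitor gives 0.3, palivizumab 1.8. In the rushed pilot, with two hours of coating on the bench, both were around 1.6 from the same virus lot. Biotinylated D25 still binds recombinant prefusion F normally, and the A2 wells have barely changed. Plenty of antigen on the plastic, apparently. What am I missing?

Your B isolate's F has most likely lost its prefusion conformation during the weekend coat, probably because of the cold itself. Some clinical isolates lose prefusion F faster at 4°C than at 20°C, while laboratory strains such as A2 generally tolerate cold. Palivizumab binds both prefusion and postfusion F, so 1.8 shows that F is present, but says nothing about site Ø. The pilot argues against an epitope mismatch, and the recombinant control clears the D25.

Go back to two hours on the bench, at about 20°C, with a freshly thawed aliquot. Block and run the same day, since prefusion F also declines at room temperature, and don't refrigerate the blocked plates. Rewarming won't rescue the old ones. Keep the wells wet and leave Tween out if the pilot did.

Time on the plastic could also contribute, so compare short and weekend coats at both 4°C and 20°C, using matched aliquots on sealed plates, developed together. A D25 to palivizumab ratio returning to about 1 with the short coat confirms the fix, and a greater weekend loss at 4°C implicates the cold. If all stay low, the lot has probably deteriorated since the pilot, so check its thaw and refrigeration history and use fresh virus, snap-frozen in single-use aliquots with sucrose. Keep that ratio as a check on every plate.

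If direct coating stays variable, capture the virions at 20°C with an anti-G antibody that recognises subgroup B. If you need to coat ahead, stabilised prefusion F from a B strain is the better antigen, though it won't be your isolate's own protein.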